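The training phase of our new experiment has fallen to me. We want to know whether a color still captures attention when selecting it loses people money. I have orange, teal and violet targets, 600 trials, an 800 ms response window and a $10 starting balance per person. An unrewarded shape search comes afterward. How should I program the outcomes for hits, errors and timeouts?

I need people to keep doing something that I'm penalizing. The easy solution is to penalize failure harder, but any scheme that does so makes the act profitable again, and profitable acts tend to be strengthened.

If a loss hit cost 10¢ and a miss 20¢, selection would be worth +10¢. The color would be likely to capture attention, probably on account of that saving, and I'd mistake it for an effect of loss.

So errors and timeouts get zero, regardless of color. Loss hits get −10¢ on 80% of trials and +10¢ on 20%, gain hits get the reverse, and neutral hits get nothing. The instructions will say only that winning and losing are possible. I wouldn't have guessed it from the payoffs, but participants largely keep trying, with loss accuracy only a few points below neutral.

Fewer hits could still weaken learning, so I'll keep three hit counters and always present the color with the lowest, choosing randomly among ties. The last screen will ask why they won or lost money. If people are recognizing loss targets and letting them time out, I should find loss capture, particularly among those who mention color.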